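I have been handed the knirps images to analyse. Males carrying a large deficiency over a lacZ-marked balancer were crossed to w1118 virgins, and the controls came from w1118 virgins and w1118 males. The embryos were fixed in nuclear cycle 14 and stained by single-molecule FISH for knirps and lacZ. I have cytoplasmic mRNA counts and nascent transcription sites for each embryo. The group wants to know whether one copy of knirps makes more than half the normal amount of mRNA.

Before dividing one mean by another, I should ask whether the two groups started from equivalent eggs. They might not if one group's mothers carried the deficiency. A female missing one copy of dozens of genes can provision her eggs differently, which can raise even zygotic expression and make partial compensation look complete. That would call for crosses in both directions, with the estimate taken from the paternal deficiency.

Here the deficiency came in through the males, and every mother was w1118. No egg was made by a deficiency carrier, so the ordinary comparison is the right one, and I can work with the images I have.

1. I will identify one-copy embryos by the absence of lacZ, and confirm that their nuclei show at most one knirps transcription site. Balancer embryos stay out of that group.
2. I will match the groups by membrane invagination, since expression changes during cycle 14.
3. I will count transcripts per cell in the same part of the abdominal domain, subtract background, and reduce each embryo to a single value.
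4. I will calculate R as the one-copy mean divided by the two-copy mean. The fraction of lost expression recovered is 2R − 1, which is zero at R = 0.5 and one at R = 1.
5. I will resample whole embryos within each group, recalculate R each time, and take the middle 95% of the values as its interval. Cells from one embryo are not independent replicates.

If the interval lies above 0.5, I will report that these embryos recover some of the missing output and say how much. If it includes 0.5, I will say how much compensation the upper limit still allows. The figure legend will give both parents' genotypes, and I can start on the staging today.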